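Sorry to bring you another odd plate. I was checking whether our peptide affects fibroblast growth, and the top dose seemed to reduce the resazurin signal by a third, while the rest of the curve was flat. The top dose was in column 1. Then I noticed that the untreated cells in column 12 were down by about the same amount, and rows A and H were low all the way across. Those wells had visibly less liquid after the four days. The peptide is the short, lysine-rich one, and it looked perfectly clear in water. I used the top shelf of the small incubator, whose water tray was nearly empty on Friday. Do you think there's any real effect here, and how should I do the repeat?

There's no sign of a real effect here. Untreated cells on the opposite edge fell just as far, and the lost liquid and nearly empty tray point to evaporation, which concentrates the medium and slows growth. The top dose does need repeating, because its position could have hidden a small effect.

- Refill the tray with sterile water a day ahead, and put the plate on a lower shelf, away from the door and fan.
- Fill the outer 36 wells with 200 µL of PBS and use only the inner 60, with 150 to 200 µL of medium each.
- Leave the seeded plate on the bench for 20 to 30 minutes so the cells settle evenly.
- Scatter doses and vehicle controls across the plate, with at least four wells each. Include cell-free blanks and a killing control, such as 0.1% Triton X-100.
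- On day four, check the cells are still subconfluent, then replace the medium with an equal volume of fresh resazurin medium in every well.

For now, compare column 1 with column 12 in rows B to G, which is your fairest existing control. If inner wells still lose volume, use a humidified box with a loose lid or another incubator. Should the top dose stay low on the repeat, count cells and measure LDH, since lysine-rich peptides can damage membranes at high concentrations.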